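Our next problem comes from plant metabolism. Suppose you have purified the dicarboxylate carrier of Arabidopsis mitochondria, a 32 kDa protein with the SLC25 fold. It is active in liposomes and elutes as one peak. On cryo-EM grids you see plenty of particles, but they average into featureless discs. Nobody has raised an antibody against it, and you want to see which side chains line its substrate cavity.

Such discs arise because the micelle hides nearly everything the software could align. You need added mass, rigidly held. A BRIL fusion can bend at its junctions, blurring the carrier, so borrow a relative's epitope. Uncoupling protein 1 has a nanobody against its loop between helices 4 and 5. If your equivalent loop is similar in length and functionally dispensable, transplant that segment and its supporting residues, without linkers. Adapt the nanobody to bind NabFab, the universal anti-nanobody Fab, and image the complex. Transfer to plants is unproven, so check activity and helix detail early.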